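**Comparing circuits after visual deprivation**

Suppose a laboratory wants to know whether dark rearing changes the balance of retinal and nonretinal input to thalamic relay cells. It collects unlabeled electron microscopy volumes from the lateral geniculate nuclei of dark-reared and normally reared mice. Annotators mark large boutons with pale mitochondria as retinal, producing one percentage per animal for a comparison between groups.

A difference in these percentages could reflect altered inhibition, because interneuron dendrites form F2 boutons that can match retinal terminals in size and pallor. Before comparing groups, examine the full surface and parent process of each pale or ambiguous bouton. Reclassify it as F2 if it is both presynaptic and postsynaptic, or grows from an interneuron dendrite. Then test the rearing effect with and without unresolved candidates in the retinal count. Unscreened percentages remain putative. The resemblance is not consistently reported, so record how often it occurs in each group.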